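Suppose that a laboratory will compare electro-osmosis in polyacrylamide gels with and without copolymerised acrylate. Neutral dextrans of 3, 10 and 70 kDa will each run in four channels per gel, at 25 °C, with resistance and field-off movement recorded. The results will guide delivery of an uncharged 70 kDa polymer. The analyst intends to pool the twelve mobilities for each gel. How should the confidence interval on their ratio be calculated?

Leaching of the charged component is a familiar concern, but here it is covalently bound into the network. The step to examine is the pooling, which treats probes of different sizes as repeat readings of one fluid velocity. In a porous solid, size can determine which routes a molecule enters and how much it is held back. When two solids differ in this respect, no single ratio describes them.

If the charged gel favours large molecules more than the plain one does, the eight channels with smaller dextrans will drag the ratio below its value for the cargo. The interval would surround the wrong quantity, and a real trend would be counted as noise.

Such trends can even have opposite signs. Between 3 and 70 kDa, mobility can drop by half in 2% crosslinked gelatin and climb by half in gelatin containing polyacrylate. The explanation probably lies in the pores, but laboratories' findings conflict, and polyacrylamide must be checked in its own right.

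The analyst should first plot mobility against size for each gel and calculate S, the 70 kDa mobility divided by the 3 kDa mobility. The ratios between gels are linked by ratio_large = ratio_small × S_charged/S_plain, so a common ratio is justified only if the S values agree within error. Otherwise, each size needs its own ratio and interval, calculated from the log mobilities of its four channels per gel. The 70 kDa interval is the one to use for delivery.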